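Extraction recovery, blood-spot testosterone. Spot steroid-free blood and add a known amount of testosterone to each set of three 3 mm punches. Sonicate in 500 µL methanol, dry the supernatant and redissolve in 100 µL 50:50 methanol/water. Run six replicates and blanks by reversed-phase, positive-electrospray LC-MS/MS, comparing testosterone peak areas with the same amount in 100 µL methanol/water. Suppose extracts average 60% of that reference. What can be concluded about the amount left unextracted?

The peak-area ratio combines the fraction released from the punches, the fraction surviving handling, and the ionisation response relative to clean solvent. Reading it as extraction recovery requires the last two to be essentially complete.

Methanol extracts more than testosterone. It also dissolves phospholipids, some salts and substances from the paper, which drying and redissolving concentrate about fivefold. Steroid-free blood still supplies this material, whereas the reference contains none. Anything that co-elutes can alter electrospray response, usually by suppressing it. Suppression of 40% would explain the entire shortfall even with perfect extraction, and effects of tens of percent are realistic for such a crude extract. Blanks cannot reveal this, because they contain no testosterone signal to suppress.

Handling introduces another ambiguity. The punches retain some liquid containing already extracted testosterone, and the dried lipid residue or tube wall may hold some back from 50% methanol. Testosterone is not appreciably volatile and dissolves adequately in that solvent, so these losses are probably modest, but they too would be counted as unextracted.

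Adding testosterone to finished punches also leaves it more accessible than hormone dried within blood. Even an accurate recovery for this spike could therefore overstate recovery from real specimens.

The amount left unextracted cannot be determined from these data, and in particular cannot be taken as 40%. The 60% is overall process efficiency. The missing comparison is blank punches processed identically and spiked with the same amount at reconstitution. Dividing the original extract area by this post-extraction spike area gives recovery, including handling losses, while dividing the post-extraction area by the solvent reference gives the matrix effect. If those spikes also read 60%, recovery is essentially complete, and if they read 100%, about 40% was physically lost. Spiking liquid blood before spotting a known volume would better represent real samples.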